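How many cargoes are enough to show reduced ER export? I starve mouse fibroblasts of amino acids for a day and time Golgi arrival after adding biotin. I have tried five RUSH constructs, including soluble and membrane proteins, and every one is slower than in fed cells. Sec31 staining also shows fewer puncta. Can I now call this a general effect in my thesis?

Not yet, because all five measurements start with biotin entering the cell and freeing cargo from streptavidin. If starvation slows that step, they will agree whatever export is doing. Fewer Sec31 puncta do not confirm it either, since transport can recover with fewer exit sites.

Change how the cargo is released. Use a fluorescent cargo that aggregates through mutant FKBP, and dissolve the aggregates with 50 µM SLF ligand, keeping starved cells in starvation medium. Record intensity within a Golgi marker every minute, rescale it from zero at baseline to one at peak, and fit 1 − exp(−kt). The half-time is ln(2)/k.

Then remove release altogether. Image endogenously SNAP-tagged ERGIC-53 every few seconds under inclined illumination, align new peripheral puncta at appearance, and compare their initial slopes as a proxy for export.

Run everything fed and after 2 and 24 hours of starvation. The early point shows whether each assay detects slowing. Write "general" only if all three approaches agree. A delay confined to RUSH could reflect either release or cargo sorting, and this comparison alone cannot tell you which.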